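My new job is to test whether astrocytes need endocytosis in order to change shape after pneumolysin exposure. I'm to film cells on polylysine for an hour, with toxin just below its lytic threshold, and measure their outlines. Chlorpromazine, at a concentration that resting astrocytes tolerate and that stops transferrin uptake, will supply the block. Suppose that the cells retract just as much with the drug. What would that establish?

I'd be borrowing a block validated in unstressed cells and trusting it in cells close to rupture. A tool that is gentle by itself can become damaging on top of another insult, and may then fail at the job I added it for.

For these two agents, that is a known risk. Chlorpromazine reduces pneumolysin-induced endocytosis in glia at low toxin doses, but higher up it increases cytotoxicity and measured uptake persists, for reasons still unproven. I could announce that retraction needs no endocytosis without ever having reduced endocytosis. I also suspect that extra injury could alter the outlines directly.

The result would establish very little until I knew the state of the doubly treated cells. I'll measure dye uptake and the propidium iodide-positive fraction over the filming period, in vehicle, drug, toxin and combination groups, at the planned toxin dose and at a half and a quarter of it. I want a dose where toxin still causes retraction, chlorpromazine demonstrably cuts uptake, and permeabilization remains below about 5% with nothing added by the drug. Failing that, I'll try dynasore under the same damage controls.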